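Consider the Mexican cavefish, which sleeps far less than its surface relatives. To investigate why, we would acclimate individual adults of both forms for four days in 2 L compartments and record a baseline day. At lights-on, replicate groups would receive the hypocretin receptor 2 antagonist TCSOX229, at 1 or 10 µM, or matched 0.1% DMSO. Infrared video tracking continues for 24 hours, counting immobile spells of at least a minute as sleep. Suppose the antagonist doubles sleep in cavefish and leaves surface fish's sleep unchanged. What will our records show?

Our records will show treated cavefish sleeping about twice as long as their DMSO controls at an effective dose, while treated surface fish sleep about as much as theirs. The gap between the two forms will narrow, although it need not close, because the cavefish start from so little sleep.

Since we score sleep by immobility, we might wonder whether a drug that merely made fish sluggish could give the same picture. To do so, it would have to produce complete stops lasting at least a minute, as slower swimming alone is still scored as waking. It would also have to spare the surface fish, which receive the same concentrations in the same apparatus. They spend plenty of the day active, so general sedation would have ample room to raise their immobility too. An increase confined to cavefish fits poorly with general lethargy, and the tracks also give us swimming speed during waking, which should remain broadly normal when the effect is on sleep.

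Four days of acclimation allow the disturbance of transfer to subside, the baseline day shows each animal's usual sleep, and the vehicle groups share both the solvent and the handling at lights-on. We can therefore read the extra immobility as extra sleep, appearing as more bouts, longer bouts or both. The result would support the idea that stronger hypocretin signalling helps keep cavefish awake.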